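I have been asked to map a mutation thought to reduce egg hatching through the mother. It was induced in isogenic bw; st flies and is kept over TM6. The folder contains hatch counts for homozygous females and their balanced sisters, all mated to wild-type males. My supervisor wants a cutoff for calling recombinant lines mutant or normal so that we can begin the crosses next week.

I could end up mapping the wrong defect. The sisters mask recessive background problems, and bw; st itself may hatch only about half its eggs. Evidence for that is thin, so I will measure our parental females alongside both existing genotypes. If the controls differ, I will count nuclei in timed, DAPI-stained embryos and locate the parental arrest, probably before the first mitosis ends. Then I will compare mitotic cycles twice, keeping those arrests and dropping them from all groups. Before choosing a mapping phenotype, I want the controls to match after exclusion and the mutant to stand apart from each.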